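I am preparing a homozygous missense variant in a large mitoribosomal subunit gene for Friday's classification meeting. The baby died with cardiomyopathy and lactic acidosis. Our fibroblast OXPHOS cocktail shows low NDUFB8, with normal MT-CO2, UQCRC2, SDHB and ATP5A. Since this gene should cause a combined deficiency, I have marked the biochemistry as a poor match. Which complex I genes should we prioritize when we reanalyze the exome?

Keep the mitoribosomal variant as a leading candidate, and test complex IV before redirecting the search. Even in lethal mitoribosomal disease, fibroblast MT-CO2 can look normal while complex IV is deficient, so your mismatch may be illusory. Request respiratory chain enzyme activities and blot nuclear-encoded COX4 on a separate membrane. Activity below the reference range establishes complex IV deficiency, and reproducibly low COX4 shows reduced abundance. Alongside low NDUFB8, either supports combined involvement. On Friday, list complex IV as undetermined and give the MT-CO2 band no weight against pathogenicity.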